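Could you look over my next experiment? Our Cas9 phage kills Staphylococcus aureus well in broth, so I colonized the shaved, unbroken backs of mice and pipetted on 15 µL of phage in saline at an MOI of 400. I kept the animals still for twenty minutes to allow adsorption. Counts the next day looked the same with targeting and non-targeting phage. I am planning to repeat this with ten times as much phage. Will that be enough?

Change the vehicle first. That drop dries in around 15 minutes, and even after adsorption the bacteria probably need hours of moisture to express Cas9 and die. Mix your present dose into about 40 µL of sterile, antimicrobial-free hydrogel, cover the patch and leave it wet. Confirm that it stays moist for as long as killing takes in broth, adding gel or a non-absorbent cover to all groups if necessary. Compare against non-targeting phage in identical gel. The evidence is thin, so keep both saline groups to check the benefit.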